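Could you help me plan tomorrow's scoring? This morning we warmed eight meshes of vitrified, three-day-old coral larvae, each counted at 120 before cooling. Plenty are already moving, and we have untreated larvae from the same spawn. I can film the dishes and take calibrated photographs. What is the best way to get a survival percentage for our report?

Plan to measure as well as count. Warmed larvae can apparently fragment into convincing miniature swimmers, so several could come from just one of your 120. At 24 hours, tally only those with normal shape and forward travel. Photograph roughly 100 of them and 100 untreated larvae, sampled without bias, in flattened drops. Convert each outline to volume using (4/3)πb²c, where b and c are the long and short semiaxes. Give 100 × swimmers/120 together with the median volume ratio. If your swimmers are substantially smaller, call it swimmer yield, since whole-larva survival may be far lower.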